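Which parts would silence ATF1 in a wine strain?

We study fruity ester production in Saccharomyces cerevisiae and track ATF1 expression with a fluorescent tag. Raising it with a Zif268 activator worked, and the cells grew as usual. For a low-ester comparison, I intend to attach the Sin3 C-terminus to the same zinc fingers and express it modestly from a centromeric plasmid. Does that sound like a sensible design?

Use TetR–Tup1 instead. Zif268 carrying either the Sin3 C-terminus or Tup1 can stop yeast from forming pickable colonies, however healthy the activator strain was, and modest expression is no safeguard. Its short recognition site probably directs repression to essential genes as well. TetR has a much longer operator and allows normal growth with either domain, though Tup1 represses more strongly. Express TetR–Tup1, with a nuclear localisation linker, from the HAC1 promoter, and add four tet operators to the ATF1 promoter. The growth evidence is thin, so check colonies against an empty vector in your wine strain.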